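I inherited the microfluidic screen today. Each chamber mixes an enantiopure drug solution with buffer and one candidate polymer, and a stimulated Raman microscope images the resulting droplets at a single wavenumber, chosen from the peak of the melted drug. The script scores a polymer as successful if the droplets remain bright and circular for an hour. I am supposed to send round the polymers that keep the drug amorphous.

Bright circles could also be crystals, since an unmeasured polymorph might share that wavenumber and preserve each droplet's outline. I need independent evidence about order. I will add second harmonic imaging of droplets, surrounding liquid and walls at every time point, rotating the polarization and checking that any emission is narrow and at half the excitation wavelength. Overlaying the Raman channel will tie that signal to drug. A polymer passes only if I detect no order and a full spectral sweep of its droplets matches the melt.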